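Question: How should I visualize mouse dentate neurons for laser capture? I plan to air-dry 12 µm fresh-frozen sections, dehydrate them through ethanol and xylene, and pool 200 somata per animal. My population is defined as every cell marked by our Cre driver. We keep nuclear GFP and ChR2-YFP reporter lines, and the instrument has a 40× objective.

Best answer: A label that must outlast rough treatment invites workarounds, often needlessly, because anchored signals can endure conditions that kill cells. In laser capture, people retreat to nuclear reporters and lose the dendrites needed to tell cell types apart. Yet direct multipass transmembrane fusions such as ChR2-YFP keep those dendrites visible through your protocol. It is soluble reporters that vanish on air-drying, and they need fresh embedding and continuously frozen sections even to mark somata.

That retreat only costs you something if shape determines which cells you collect. Your population is defined by Cre alone, so a fluorescent nucleus tells you all you need.

Use the nuclear GFP line in the ordinary way. Dry for five minutes, dehydrate immediately before capture, collect somata with green nuclei, and lyse each batch within about an hour.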